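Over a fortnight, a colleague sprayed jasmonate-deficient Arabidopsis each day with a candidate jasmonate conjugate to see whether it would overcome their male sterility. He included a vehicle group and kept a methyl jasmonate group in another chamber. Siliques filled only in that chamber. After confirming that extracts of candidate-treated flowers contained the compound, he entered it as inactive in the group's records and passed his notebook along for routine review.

The entry should read "inconclusive," because nothing here shows that the assay can recognize an active conjugate. The missing control is jasmonoyl-isoleucine (JA-Ile). Although it is the known hormone, spraying it leaves such plants essentially sterile, so his reasoning would probably label it inactive too.

Methyl jasmonate confirms only that the plants were capable of rescue. Free jasmonic acid is already much less effective, and polar, nonvolatile conjugates may never reach the anthers while the buds are closed. That explanation is inferred from limited evidence, and other formulations might do better. His extracts offer no reassurance, since they mix anthers with outer tissues and surface residue.

He should spray at least six plants daily for two weeks with 500 µM JA-Ile, alongside 0.1% Tween-20 vehicle and separately housed 440 µM methyl jasmonate groups. If JA-Ile fails, he should change the delivery or readout. Dosing inside buds and COI1–JAZ binding with several JAZ proteins are sensible but unvalidated options. Another fertility test of the candidate is worthwhile once identically delivered JA-Ile rescues consistently.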